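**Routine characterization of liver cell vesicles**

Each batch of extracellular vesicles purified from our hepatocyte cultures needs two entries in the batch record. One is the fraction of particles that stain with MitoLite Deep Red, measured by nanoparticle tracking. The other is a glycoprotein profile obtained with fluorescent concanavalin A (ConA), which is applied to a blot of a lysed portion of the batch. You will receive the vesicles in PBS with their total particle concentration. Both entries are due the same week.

Run both assays in the ordinary way. ConA can nearly abolish MitoLite detection when the two are added to one vesicle suspension, which calls for adding MitoLite first and checking against single stains. Here ConA touches only the blot, so the tracked sample is already a single stain.

1. Set aside the blot portion before staining, so that both assays begin with untreated material.
2. Incubate the tracking portion with the titrated amount of MitoLite in the dark. Keep the time constant so that batches are comparable.
3. Prepare a dye-only blank and an unstained aliquot. The first reveals dye particles, and the second provides reference sizes and counts for spotting aggregation.
4. Dilute in PBS and measure fluorescence and scatter. Divide the fluorescent concentration by the scatter concentration to allow for differences in yield.
5. Probe the blot whenever convenient, because its timing cannot affect the tracking tube.
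6. Record both results as measured. A low MitoLite fraction in this workflow cannot be blamed on ConA.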